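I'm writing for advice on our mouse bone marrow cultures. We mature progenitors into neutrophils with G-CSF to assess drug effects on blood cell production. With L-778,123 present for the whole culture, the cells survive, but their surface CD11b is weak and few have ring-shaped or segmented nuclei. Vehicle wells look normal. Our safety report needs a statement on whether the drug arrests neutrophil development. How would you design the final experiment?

Base the statement on granulocytic mRNAs. Ongoing L-778,123 keeps surface CD11b low and nuclei round even in differentiating HL60 cells, so your two observations could mislead together. That evidence does not cover mouse marrow, so test it directly.

Compare Itgam, Itgb2 and Ltf transcripts across starting progenitors, drug-only cells, and G-CSF cultures with and without drug. Report arrest only if induction fails in viable cells. In parallel, withdraw the drug after 24 hours, keeping G-CSF. Normal transcripts under continuous treatment, plus CD11b and respiratory burst after withdrawal, support continuing differentiation even without segmentation.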